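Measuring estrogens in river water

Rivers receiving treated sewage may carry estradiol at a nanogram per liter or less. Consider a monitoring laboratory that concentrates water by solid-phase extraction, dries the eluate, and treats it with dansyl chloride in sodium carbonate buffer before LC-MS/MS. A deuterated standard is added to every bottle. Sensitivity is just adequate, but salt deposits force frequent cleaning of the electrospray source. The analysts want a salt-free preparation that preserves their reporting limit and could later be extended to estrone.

The peak measured in such an assay comes only from estradiol that has reacted, and how much reacts depends on the base. For sulfonyl chlorides, the first choice of organic base is quinuclidine, which can equal carbonate buffer. The familiar catalyst 4-dimethylaminopyridine (DMAP) should be expected to sacrifice roughly a third of the product with dansyl chloride, and over half with pyridine-3-sulfonyl chloride. At constant noise, the quantification limit rises in inverse proportion to yield, even with an isotopic standard. Quinuclidine is the stronger base and may deprotonate the phenol more effectively, although this explanation is unproven.

The dried eluate is treated with dansyl chloride and an acetonitrile solution of quinuclidine free base. There must be enough base to take up the HCl formed, with a further equivalent for any reagent supplied as a hydrochloride. Heating at 60 °C for 15 minutes is the starting point. Base concentration and time are then varied in replicate spiked extracts until the signal reaches a plateau.

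A plateau can occur at low conversion, so equal amounts of estradiol are also derivatized in carbonate buffer. Both sets are desalted in the same way to protect the source.

Relative yield (%) = 100 × (product area with organic base)/(product area with buffer)

The target is about 100%. Absolute areas are essential, because a co-derivatized standard suffers the same loss and leaves the ratio unchanged.

To separate poor conversion from ion suppression, the analyst infuses ready-made derivative after the column, injects a reaction blank, and looks for a signal drop where the derivative normally elutes. Early-eluting base is sent to waste, and the quantification limit is determined in river water.

Support for this ranking is narrow, so the benchmark must be repeated for estrone. Any claim of complete conversion also requires measuring residual estradiol. Finally, each reagent needs its own choice of base, since DMAP does promote estradiol's reaction with the activated aryl fluoride MPDNP-F.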